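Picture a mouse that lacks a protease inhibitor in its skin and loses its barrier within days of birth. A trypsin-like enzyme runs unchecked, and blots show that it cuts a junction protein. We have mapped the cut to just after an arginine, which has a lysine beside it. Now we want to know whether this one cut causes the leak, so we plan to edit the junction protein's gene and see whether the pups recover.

Swap both basic residues, and you may wrongly declare the cut irrelevant, because your edit can cripple the protein and sicken the pups itself. Change just the mapped arginine, preferably to glutamine. Touch the lysine only if substantial cutting persists in skin. Even a protein that is abundant, correctly placed and dimerized can be useless, so compare otherwise normal homozygotes with wild-type mice and both knockouts for survival, histology and leakiness. Resembling the substrate knockout disqualifies your allele, while resembling the protease knockout suggests normal cutting is needed. This advice rests on one protein, so run that comparison.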